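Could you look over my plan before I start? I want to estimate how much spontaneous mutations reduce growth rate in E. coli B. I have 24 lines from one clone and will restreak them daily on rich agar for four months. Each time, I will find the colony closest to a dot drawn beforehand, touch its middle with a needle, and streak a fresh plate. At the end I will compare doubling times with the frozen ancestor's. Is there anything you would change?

Touching the middle is common practice, but it repeatedly samples the starved interior, which is thought to favor stress survival. Expect slower, hardier lines and an exaggerated decline, though by an uncertain amount. Switching to the edge would understate the decline instead.

Keep your dot rule. At the same colony age each day, scoop up the whole colony, including its margin, and avoid its neighbors. Vortex it in 1 mL of sterile phosphate-buffered saline until completely dispersed, then promptly streak a dilution that yields separate colonies. Every living cell then has the same chance of continuing the line.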